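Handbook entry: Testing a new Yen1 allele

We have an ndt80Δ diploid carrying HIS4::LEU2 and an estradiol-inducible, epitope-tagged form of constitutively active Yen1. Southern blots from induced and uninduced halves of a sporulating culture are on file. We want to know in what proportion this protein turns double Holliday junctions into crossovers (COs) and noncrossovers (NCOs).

1. Repeat in a REC104-FRB anchor-away strain. Arrested cells keep breaking DNA, and Yen1 probably cuts young intermediates destined to become NCOs, so subtracting the uninduced half can create false CO bias.
2. Wait for 80–85% of cells to synapse fully, so junctions form normally.
3. Add 1 µg/mL rapamycin to stop new breaks.
4. Induce once background products plateau, about an hour later, so later gains reflect Yen1. Verify this with rapamycin alone.
5. Divide CO gain by NCO gain since induction, which excludes earlier products.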